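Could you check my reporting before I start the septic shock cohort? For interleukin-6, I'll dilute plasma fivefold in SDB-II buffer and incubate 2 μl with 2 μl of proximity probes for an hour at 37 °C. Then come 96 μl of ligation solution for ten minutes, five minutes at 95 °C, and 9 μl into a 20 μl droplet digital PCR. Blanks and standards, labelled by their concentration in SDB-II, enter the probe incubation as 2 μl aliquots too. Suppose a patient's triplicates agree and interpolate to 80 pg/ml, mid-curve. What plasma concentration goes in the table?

Your standards are labelled by their concentration in SDB-II and enter as 2 μl, just like the diluted plasma. Every later dilution is therefore shared and cancels, so the 80 pg/ml describes the diluted sample, leaving only the initial fivefold step to undo.

The samples do contain plasma that the standards lack, so could inhibitors be pulling the reading down? Each aliquot carries 0.4 μl of plasma, which makes 10% of the probe incubation, 0.4% of the ligation and about 0.2% of the PCR. Antibodies generally bind well in 10% plasma, and an inhibitor would have to work at a dilution of 250-fold or more to trouble either enzyme. Droplet PCR also counts positives at the endpoint, so a modest loss of amplification efficiency barely changes the count. I see no reason to adjust a mid-curve reading for that.

So it comes to 80 × 5, and the table should say 400 pg/ml of interleukin-6 in plasma.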